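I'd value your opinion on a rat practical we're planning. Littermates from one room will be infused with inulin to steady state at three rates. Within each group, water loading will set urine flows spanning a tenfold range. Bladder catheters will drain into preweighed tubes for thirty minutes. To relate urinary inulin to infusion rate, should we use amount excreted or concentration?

Use of a measured correction is worth questioning whenever there might be little for it to correct, because its own error can then dominate. With 24-hour urine from uniformly housed rats, multiplying pesticide concentrations by volume often worsens the dose fit, probably because dilution is already largely averaged out and collection is incomplete.

That explanation needs dilution to vary little relative to the error in volume. Your flows will differ tenfold by design, far beyond the error of weighing catheter samples. Inulin is freely filtered and is neither reabsorbed nor secreted, so at steady state its excretion matches infusion, and its concentration varies inversely with flow.

Choose amount. Multiply concentration by the collected volume, divide by thirty minutes, and plot that against infusion rate.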